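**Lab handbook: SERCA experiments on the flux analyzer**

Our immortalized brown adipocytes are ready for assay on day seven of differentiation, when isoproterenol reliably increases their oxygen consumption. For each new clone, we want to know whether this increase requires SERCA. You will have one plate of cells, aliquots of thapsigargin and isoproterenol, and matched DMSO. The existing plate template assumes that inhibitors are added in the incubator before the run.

1. Skip the pretreatment and record untreated respiration (B). Thapsigargin can raise the resting rate, and pretreating hides that rise.
2. Inject 5 μM thapsigargin or DMSO and record for about an hour (D), so that any shift becomes visible.
3. Inject 100 nM isoproterenol and capture the peak (P), which may be unchanged despite the shift.
4. Calculate the sensitive fraction from group means as 1 − (P − B)drug / (P − B)DMSO. Subtracting D or drug-only wells instead can manufacture inhibition.
5. Consider dependence only if P − B falls without toxicity, because a higher starting point alone shrinks P − D.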